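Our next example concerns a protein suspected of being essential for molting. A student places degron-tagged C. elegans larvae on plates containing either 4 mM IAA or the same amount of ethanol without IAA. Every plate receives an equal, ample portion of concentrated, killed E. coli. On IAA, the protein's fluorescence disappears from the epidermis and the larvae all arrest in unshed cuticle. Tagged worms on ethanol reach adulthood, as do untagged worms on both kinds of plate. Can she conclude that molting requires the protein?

Think about when high-dose auxin plates cause a feeding problem. If bacteria must multiply on the agar, IAA or NAA added from ethanol can leave a poorer lawn than the potassium salt of NAA added from water. The treated worms may then lose part of their diet along with their protein.

Now look at what she fed them. These bacteria were already dead, and each plate got the same generous amount. There was no lawn growth for the auxin to inhibit, so she has no reason to reformulate her plates on that account.

Nor is she trying to interpret a faint or missing phenotype, where a second auxin might tell a different story. Her arrest is complete, and she has seen the protein disappear from the relevant tissue. The ethanol plates show that solvent alone does not cause it, and the untagged worms show that IAA alone does not either.

She should therefore score the arrested fraction across independent replicates, compare it with her controls, and report that the protein is required for molting under these conditions.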